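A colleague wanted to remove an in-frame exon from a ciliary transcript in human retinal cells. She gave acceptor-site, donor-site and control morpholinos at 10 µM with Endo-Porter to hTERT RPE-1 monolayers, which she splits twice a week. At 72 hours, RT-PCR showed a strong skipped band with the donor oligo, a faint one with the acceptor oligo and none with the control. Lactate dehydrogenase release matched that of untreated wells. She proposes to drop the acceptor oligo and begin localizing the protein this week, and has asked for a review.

The usual approach is to read skipping after two or three days and judge each oligo on that result. Its flaw appears in mature retinal organoids, where skipping can keep building for a month, so an early gel can make a useful oligo look ineffective. Slow entry into tissue and persistence in nondividing cells are plausible, though untested, reasons. In that material, a faint early band calls for more time and weekly doses before a higher concentration.

These cultures, however, are monolayers that are split twice a week. The medium reaches the cells directly, and each division dilutes the oligo. Skipping should peak within about a week and then fade, so 72 hours is a fair time to judge it. Her reading is sound, and she can proceed as usual.

1. Quantify both bands in replicate wells, correcting the signal for product length. Calculate percent skipping as 100 × skipped / (skipped + full-length), and compare it with the control oligo from the same harvest.

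2. Take the donor oligo forward at 10 µM. It works at that concentration without evidence of membrane damage, and the weaker acceptor oligo can be set aside.

3. Confirm the result by quantitative PCR for the exon-containing transcript. If the exon is normally almost fully included and total transcript is unchanged, the percentage lost should roughly match the gel estimate.

4. Measure total transcript and protein, because even an in-frame skip can reduce the amount of protein.

5. Fix cells for localization about three to four days after dosing, and check skipping in parallel wells. Treat fresh cultures for each repeat.

6. Compare any phenotype with a knockdown of all isoforms before attributing it to the exon.

Nothing here calls for a month-long time course, and she can start this week.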